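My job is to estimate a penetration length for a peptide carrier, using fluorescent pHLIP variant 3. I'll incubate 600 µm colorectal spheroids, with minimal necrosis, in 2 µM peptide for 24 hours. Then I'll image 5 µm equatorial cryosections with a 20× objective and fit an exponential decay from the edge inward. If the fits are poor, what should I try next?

The obvious worry is light loss at depth, but thin sections make every position equally accessible to the microscope.

What matters more is that my model has only transport in it, while the molecule can be captured more readily in some places than others. An endpoint image adds up everything captured during the exposure. A remote region that keeps its small deliveries can finish ahead of a nearby one that keeps little.

The remote region here is the acidic core. Forcing a decay through the whole profile would give a meaningless length, and fitting just the outer slope would wrongly say that the carrier stops short of the center.

So I won't try a second exponential. Under these conditions I should expect a moderately bright rim, a minimum around 50-100 µm deep, and a much brighter core, probably because acid-inserted peptide stays and accumulates. I'll plot background-subtracted intensity in 20 µm bins all the way in, alongside spheroids given non-inserting K-pHLIP. That control should reproduce the rim and leave the core unlabeled. I'll report the three zones and the core-to-rim ratio in place of a penetration length.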